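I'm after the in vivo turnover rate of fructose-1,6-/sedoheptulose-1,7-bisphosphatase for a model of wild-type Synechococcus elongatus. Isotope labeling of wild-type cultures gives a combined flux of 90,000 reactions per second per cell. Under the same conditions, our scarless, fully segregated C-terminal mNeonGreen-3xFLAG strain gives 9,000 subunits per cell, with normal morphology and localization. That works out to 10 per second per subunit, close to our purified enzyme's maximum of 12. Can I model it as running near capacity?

A fluorescence count arises from the fusion molecules that the edited strain accumulates, and with this tag in S. elongatus, expect that to be about half the wild-type amount. Calvin cycle enzymes are not exempt. You have therefore probably divided a wild-type flux by too little enzyme.

First, divide the count by the tagged-to-wild-type ratio, provisionally 0.5, to get 18,000 subunits. Turnover then becomes 90,000/18,000, or 5 per second. That is around 40% of your maximum, which does not support calling the enzyme nearly saturated.

Next, measure the ratio, because your conclusion hinges on it and the default is only lightly supported. Your enzyme might even be unaffected. Run whole-cell mass spectrometry on roughly four matched cultures per strain, using peptides common to both forms. Normalize across the whole proteome, since binding partners can drop too.

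Finally, recalculate turnover with that ratio. Avoid pairing your existing flux with the uncorrected count as a description of the tagged strain, whose flux may itself have changed.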